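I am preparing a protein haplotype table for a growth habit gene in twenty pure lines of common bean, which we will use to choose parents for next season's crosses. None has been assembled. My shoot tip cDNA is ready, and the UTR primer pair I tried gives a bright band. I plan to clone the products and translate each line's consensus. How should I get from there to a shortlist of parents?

Secure the sequences first, or you may choose parents for differences created by PCR. A pure line can express two copies of a first exon, and differing 5′ UTRs can let the primer decide which dominates, however bright the band. Order another forward primer now, so that you have non-overlapping sites near the start codon and farther upstream. Run each separately on all twenty lines and keep separate clone counts. Resolve conflicts by sequencing the gene and its upstream region and matching transcripts to copies. Shortlist parents only after entering every confirmed protein.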